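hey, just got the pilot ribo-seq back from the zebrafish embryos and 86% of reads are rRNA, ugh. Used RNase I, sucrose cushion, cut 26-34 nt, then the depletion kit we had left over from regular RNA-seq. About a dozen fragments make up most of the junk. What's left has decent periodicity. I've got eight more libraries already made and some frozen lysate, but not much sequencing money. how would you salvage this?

I'd deplete the eight finished libraries with Cas9 (DASH). A dozen dominant fragments is close to the ideal case, and your periodicity suggests the footprints are worth saving. RNA-seq kits often miss these short rRNA pieces.

1. Rank the contaminants from the pilot, checking against both maternal and somatic zebrafish rRNA, especially if your samples span stages.
2. Design one or two guides per fragment. Each needs an NGG PAM on either strand, and adapter junctions can supply one if most of the spacer lies in the insert. Screen for matches to mRNAs.
3. Try part of one library first. Preassemble Cas9 with pooled guides, use roughly a 1,000-fold molar excess over a few nanograms of library, and incubate for one to two hours at 37°C.
4. Treat with proteinase K, clean up, and reamplify for about six to eight cycles. PAGE purify the full-length product.
5. Compare treated and untreated material on a shallow shared run, checking rRNA fraction, periodicity and gene counts. Then treat all eight identically.

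Removing 90% of the rRNA would take you from 14% to about 60% non-rRNA reads. It won't add complexity, though, so check duplication, using UMIs if you have them, before paying for depth.

If major fragments lack PAMs, try biotinylated oligos against the denatured libraries, followed by streptavidin beads. Also get a quote for simply sequencing deeper, since 100 million reads still gives 14 million non-rRNA reads, and that may compete with the reagent cost.

Keep the lysate as your fallback. For new libraries, use biotinylated antisense oligos against those same fragments after linker ligation, weighted by abundance. Check their lengths too, since a slightly tighter gel cut may exclude some for free.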